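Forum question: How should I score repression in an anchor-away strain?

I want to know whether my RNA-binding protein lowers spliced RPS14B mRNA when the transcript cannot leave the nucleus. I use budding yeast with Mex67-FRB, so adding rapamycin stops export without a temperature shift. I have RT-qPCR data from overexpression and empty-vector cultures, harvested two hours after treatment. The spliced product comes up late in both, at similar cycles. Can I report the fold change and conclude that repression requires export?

Best answer: Data like these can arise because trapped transcripts are exposed to the nuclear exosome while the old cytoplasmic pool decays. Spliced RNA then collapses even with empty vector, leaving your protein almost nothing measurable to repress. Your fold change cannot yet show that repression requires export.

The main fix is to protect the retained RNA and harvest while the control still has plenty.

1. Delete RRP6, which encodes a nuclear exosome nuclease, in your Mex67-FRB strain. Put the construct and empty vector into this strain, its parent, and untagged anchor-away strains with and without RRP6.

2. Grow them selectively to early log phase and take a baseline sample. Give half of each culture rapamycin and half solvent.

3. Pilot the empty vector at 15, 30, 60 and 120 minutes. The fraction of old mRNA left is roughly 2^(−t/h), for time t and half-life h. Choose the earliest time when it has largely cleared and the spliced signal is high enough to reveal a severalfold drop.

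4. Measure spliced and unspliced RNA separately against SCR1, within the quantitative range of your PCR. Both forms decay, so their ratio alone does not measure splicing.

5. Calculate repression as 1 − S(construct)/S(empty vector), where S is normalised spliced RNA from the same strain, treatment and time. Compare it with baseline, since a constitutive regulator was already acting before the block.

6. Confirm nuclear retention in the deletion strain by in situ hybridisation.

The evidence is thin, resting on one transcript in heat-shifted mex67-5 cells, and its extension to anchor-away is an inference. Results also vary between labs. Check that the deletion raises your target in blocked empty-vector cells and that your unmodified protein lowers it again. If the control stays near the detection limit, another nuclease such as Rat1 may dominate, and a negative result remains uninformative.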